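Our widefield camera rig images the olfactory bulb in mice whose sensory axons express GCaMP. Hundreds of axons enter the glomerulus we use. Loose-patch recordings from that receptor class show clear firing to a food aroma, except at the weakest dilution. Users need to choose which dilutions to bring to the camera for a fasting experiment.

1. Include the weakest dilution. The camera sums many axons per trial and can reveal responses that averaged single-cell recordings miss.
2. Estimate the best case as d′ = Δr√N/σ, using the plausible rate increase, axon count and single-cell standard deviation. Shared and optical noise lower it, so verify it on this rig.
3. Measure the whole glomerulus against solvent and average repeats, because the signal will be small.
4. Compare spike dose-response curves before saying fasting changed receptor sensitivity, since terminal calcium can shift independently of firing.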